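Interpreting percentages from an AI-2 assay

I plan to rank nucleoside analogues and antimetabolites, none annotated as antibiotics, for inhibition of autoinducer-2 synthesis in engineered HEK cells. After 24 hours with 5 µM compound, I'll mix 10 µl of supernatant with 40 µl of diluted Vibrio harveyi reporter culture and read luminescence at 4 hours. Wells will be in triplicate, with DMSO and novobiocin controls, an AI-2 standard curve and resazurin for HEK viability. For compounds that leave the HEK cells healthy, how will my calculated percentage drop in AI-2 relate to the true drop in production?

I'm measuring light from living bacteria, so I need to consider what else the supernatant brings them. Ten microlitres in fifty is only a fivefold dilution, leaving up to 1 µM compound with the reporter for four hours. The diluted culture has to grow and make luciferase during that time. As a rough illustration, losing just one doubling would halve the light with no change in AI-2.

Is 1 µM enough? For many compounds it won't be, but this library is enriched for exceptions. Nucleoside analogues and antimetabolites act on pathways that bacteria share, and some, including fluoropyrimidines and zidovudine, can inhibit susceptible bacteria around or below that concentration. Not being annotated as antibiotics says little about this. Healthy HEK cells don't reassure me either, because uptake and activating enzymes differ between the organisms. Novobiocin shows that antibacterial action can dim the reporter, but it doesn't identify which test compounds do so, and a compound-free standard curve will convert any such dimming into missing AI-2.

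The reporter's response is also nonlinear, so a percentage drop in light is not a percentage drop in AI-2. My standard curve handles that, provided that it is made in matching conditioned medium and the samples fall within its responsive range.

I therefore expect the calculated drop to approximate the true drop for compounds that leave the reporter alone, but to overstate it for those that affect the bacteria, possibly showing near-complete inhibition with production unchanged. Those false hits could dominate the top of my ranking. Before ranking, I would add each compound at 5 µM to supernatant from untreated producer cells, assay it identically, and follow reporter growth by viable counts. I would also spike known AI-2 into treated supernatants to catch inhibitory metabolites made by the HEK cells. Any compound that interferes needs a chemical measurement of AI-2, such as LC-MS after derivatisation.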